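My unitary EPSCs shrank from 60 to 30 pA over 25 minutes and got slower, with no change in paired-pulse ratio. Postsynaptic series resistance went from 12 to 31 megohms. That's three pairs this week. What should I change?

Fix the postsynaptic access first. Going from 12 to 31 megohms could explain both the smaller and the slower EPSCs, and the unchanged paired-pulse ratio fits. I'd work through these in order:

1. The membrane is probably resealing. Use slightly larger tips, around 3 to 4 megohms, and make sure you break in fully. Watch a 5 mV test pulse on every sweep, and apply brief, gentle suction as soon as access starts climbing.

2. The pipette or slice may be drifting. Compare an image at break-in with one ten minutes later. If the tip has moved, check the holder and cable tension. If the tissue has moved, anchor it better and steady the flow.

3. The tip may be clogging. Thaw fresh internal, filter it at 0.2 µm and check that it's around 290 mOsm, especially if you changed batches this week.

Recovery with suction points to resealing or clogging, while recovery with repositioning points to drift. Patching the presynaptic cell first also saves postsynaptic recording time.

Exclude these three from time-course analysis, and set a cutoff of 20% change or 25 megohms, since compensation won't rescue unstable access. If it still creeps and your question allows, record EPSPs in current clamp, which is much less sensitive to it.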